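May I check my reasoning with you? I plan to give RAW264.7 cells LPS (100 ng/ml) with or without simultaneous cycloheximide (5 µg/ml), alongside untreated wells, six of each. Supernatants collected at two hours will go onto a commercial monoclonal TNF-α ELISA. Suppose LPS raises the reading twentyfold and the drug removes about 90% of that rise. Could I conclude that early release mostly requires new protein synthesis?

The inference depends on cycloheximide lowering TNF-α by blocking translation, so the first alternative to consider is cell death. Macrophages given LPS while translation is blocked can undergo apoptosis because they cannot replenish protective proteins. To explain a 90% reduction, however, most cells would have to stop functioning early in the two-hour incubation. At 5 µg/ml, translation falls within minutes, whereas extensive death generally takes longer. Some early apoptosis is possible, but it is unlikely to account for an effect this large. A look at the monolayers or a viability reading at collection would document that.

A second possibility is that the drug prevents the release of existing TNF-α, for example by depleting a protein needed for trafficking or shedding. This would require both a substantial preformed store and rapid loss of the export machinery. Resting RAW264.7 cells hold little TNF-α compared with what they make after stimulation, and LPS signalling and the sheddase ADAM17 use proteins that are already present. LPS rapidly increases TNF transcription and translation, which readily explains secretion within two hours. Cycloheximide can increase TNF mRNA, but that would, if anything, raise the residual output and make the dependence look smaller.

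The conclusion is therefore sound: under these conditions, most LPS-induced TNF-α release in the first two hours requires new protein synthesis. With untreated wells set at 1 and LPS at 20, the drug-treated wells would read about 2.9, provided the readings fall within the ELISA's standard curve. Newly made TNF-α is the likeliest explanation, although the experiment does not itself identify which protein must be synthesised. The remaining 10% need not represent a stored pool, since incomplete inhibition of translation could also produce it.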